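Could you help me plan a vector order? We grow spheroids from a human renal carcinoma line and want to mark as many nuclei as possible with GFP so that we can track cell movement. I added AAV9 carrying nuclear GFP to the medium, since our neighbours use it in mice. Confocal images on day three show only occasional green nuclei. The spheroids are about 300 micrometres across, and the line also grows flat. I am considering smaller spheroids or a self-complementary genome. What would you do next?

I would test capsids first, with AAV6 as the leading candidate. In human renal epithelial cultures, it can label nearly all cells at a dose where AAV2 reaches around a tenth and AAV9 very few. It is also the first choice for kidney organoids and can work well in tumour spheroids. The evidence is sparse and your line may differ, so run this screen.

1. Order small amounts of AAV6 and AAV2 carrying exactly the cassette in your AAV9. Include AAV9 and an untransduced control in the pilot. Success in mice is a poor guide to performance in a dish.
2. Prepare both monolayers and spheroids. Keep the spheroids intact and suspended, one per well of a low-adhesion 96-well plate.
3. Count a spare monolayer and several dissociated sibling spheroids.
4. Add 100,000 vector genomes (vg) per cell directly to the medium. The volume in mL equals cells × vg per cell ÷ titre in vg/mL. For example, 5,000 cells need 5 µL of a dilution containing 1 × 10^11 vg/mL.
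5. Image at 72 hours, then dissociate and measure the positive share of live single cells by flow cytometry. Set the threshold with the untransduced sample.
6. Section some reserved spheroids, because a glowing shell can conceal a dark centre.
7. Titrate the winner down to the lowest dose that supports tracking, checking viability and stress markers as you go. Recheck coverage if you later change the cargo.

The monolayers make the result interpretable. If AAV9 fails there too, spheroid thickness cannot be the whole explanation. If AAV6 gives a strong signal with the same cassette, three days is long enough for that genome to express. Smaller spheroids become worth trying if the best capsid labels flat cells and rims but misses cores. Hold off on redesigning the genome until you have these answers.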